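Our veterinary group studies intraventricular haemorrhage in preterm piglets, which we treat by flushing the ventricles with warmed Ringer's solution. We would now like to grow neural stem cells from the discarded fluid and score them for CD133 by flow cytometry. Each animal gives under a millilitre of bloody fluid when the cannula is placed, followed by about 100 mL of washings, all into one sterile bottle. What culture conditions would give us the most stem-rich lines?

Change the collection before you tune the medium. Gently draw that first bloody fluid into its own syringe before any Ringer's solution goes in, and start your main line from it alone. In human preterm infants, washings give cultures with less than half the CD133-positive share of the undiluted fluid, and expansion does not close the gap. Your single bottle may therefore be mixing the best material with a poorer source.

Promptly pellet the cells at 370 × g for 10 minutes. Borrow the human medium, which is DMEM/F12 with N2, B27, nonessential amino acids, antibiotics, 2 µg/mL heparin, 10 ng/mL LIF and 20 ng/mL each of EGF and FGF2. Use small wells coated with poly-L-ornithine/laminin, feed at 24–48 hours, and passage at 12,000 cells/cm².

The human evidence is slim and may not carry over to pigs. For your first animals, grow the washings in separate wells and compare each piglet's two cultures at passage 3, using an antibody validated for porcine CD133. Count cells too, because a higher percentage need not mean a higher yield.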